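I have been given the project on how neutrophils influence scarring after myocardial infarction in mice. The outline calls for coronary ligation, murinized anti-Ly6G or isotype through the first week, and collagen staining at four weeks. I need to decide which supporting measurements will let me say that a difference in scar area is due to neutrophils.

The natural first move is to show that neutrophils have vanished and go straight to histology. That would leave monocytes unexamined. In mice with TPA-inflamed skin, this antibody removes essentially all neutrophils while raising blood monocyte counts. I don't know that it does so after infarction, but monocytes take part in cardiac repair, so I need to find out.

I'll count both populations per microliter of blood a day after each dose, using infarcted isotype mice as the reference. Extra hearts, collected when dosing ends, will be digested with counting beads, and my neutrophil gate won't use Ly6G. Percentages won't do, because subtracting neutrophils enlarges every other share.

Good depletion with convincingly matched monocyte numbers means I keep the regimen. A gain in blood or heart means a second cohort with the less efficient rat 1A8 and its own isotype, in which I must demonstrate cardiac depletion and level monocytes. Similar scar results would make surplus monocytes an unlikely explanation. Conflicting results or failed checks would send me to genetic neutropenia.

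I'm adding the bleeds and extra hearts to the animal request.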